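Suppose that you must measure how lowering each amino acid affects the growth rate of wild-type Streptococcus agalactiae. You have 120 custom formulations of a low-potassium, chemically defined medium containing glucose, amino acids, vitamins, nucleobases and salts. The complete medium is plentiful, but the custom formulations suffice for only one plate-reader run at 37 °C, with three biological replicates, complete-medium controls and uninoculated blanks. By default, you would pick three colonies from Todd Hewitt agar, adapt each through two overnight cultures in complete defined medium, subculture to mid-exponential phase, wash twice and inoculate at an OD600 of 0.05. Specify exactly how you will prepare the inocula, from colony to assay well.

I get one run, so the cells entering it must still be wild type and growing well. Two overnights in defined medium would adapt them, but would also impose some fifteen generations of selection in low potassium. Potassium uptake, osmotic balance and amino acid transport are closely linked in streptococci, so a variant that copes better could differ in the very responses I am measuring. I don't know how strongly this medium restricts the parent, but if it grows poorly, takeover is plausible, and controls from the same inoculum would conceal it. Each overnight also leaves the cells sitting in lactic acid. A few exponential doublings should provide most of the adaptation with little opportunity for selection.

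Starting in Todd Hewitt broth introduces peptides, but washing and intermediate growth will dilute those away. The wash liquid matters more. Complete medium would restore the amino acids I am lowering, ordinary PBS would add potassium, and water or chilling could shock the cells. Brief washes in room-temperature saline avoid these problems. Internal amino acid pools may support some initial growth, which I can exclude when fitting rates.

The long adaptation is therefore the risk worth removing. I will grow three fresh colonies separately in Todd Hewitt broth at 37 °C to an OD600 of about 0.4, wash once, and transfer into warm complete defined medium at 0.05. After two to three doublings, while growth is still exponential, I will wash twice in 0.9% NaCl, resuspend in it at 2.0, and immediately add 5 µL to 195 µL of each prewarmed formulation, giving 0.05. Each colony supplies one full replicate, including complete-medium controls, and blanks receive saline. Since complete medium is plentiful, I will rehearse this once in it to confirm prompt, reproducible growth before committing the custom formulations.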